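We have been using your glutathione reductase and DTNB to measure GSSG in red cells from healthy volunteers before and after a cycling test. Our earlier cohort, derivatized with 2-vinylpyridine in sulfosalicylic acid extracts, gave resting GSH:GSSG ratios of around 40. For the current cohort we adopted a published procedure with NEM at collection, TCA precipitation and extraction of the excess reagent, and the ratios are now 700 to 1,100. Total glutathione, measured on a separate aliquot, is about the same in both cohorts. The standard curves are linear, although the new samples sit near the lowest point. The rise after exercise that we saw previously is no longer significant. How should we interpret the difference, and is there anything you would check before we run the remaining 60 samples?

The new ratios are the more believable ones. Healthy red cells blocked immediately with NEM typically give ratios in the high hundreds. Acidifying unblocked red cells oxidizes GSH as haemoglobin denatures, and 2-vinylpyridine arrives too late to prevent it. Oxidizing about 5% of the GSH would give a ratio of 40 while leaving total glutathione unchanged, so I wouldn't pool the cohorts' GSSG results.

The earlier exercise effect may have reflected how readily the samples oxidized during preparation. However, a small real rise could now be hidden by imprecision near your lowest standard, so check three things before continuing.

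First, test for residual NEM or extraction solvent, which inhibit the reductase and inflate the ratio without affecting clean standards. Spike several finished extracts with roughly their own GSSG content and compare the added rate with the same spike in buffer. Recovery of 85 to 115% is reassuring. If it is low, add another solvent extraction and confirm that the well pH is near 7.5, since TCA carryover also slows the reaction. If it stays low, try three five-volume extractions with 1-octanol, which barely dissolves in water, keeping the lower layer. Dichloromethane can halve the rate when extract makes up much of the well, and identically extracted standards correct that bias but cannot restore the signal. A second spike, added just after NEM, will reveal preparation losses.

Next, prepare five or six replicates from one blood sample, alongside processed blanks and standards extending below your samples. If variation exceeds about 10 to 15%, dilute less or read for longer, keeping the acid and solvent matched in the standards. If that isn't enough, use LC-MS/MS on the NEM-treated samples.

Finally, treat fresh blood briefly with tert-butyl hydroperoxide before adding NEM to confirm that you can detect a rise. Check your post-exercise collection times too, because red cells reduce GSSG within minutes.

If these pass, run the remaining 60 with each volunteer's pair on the same plate and a pooled control throughout. Report GSSG per gram of haemoglobin as well as the ratio, and give the paired change with its confidence interval, which will show how large an effect you can exclude.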